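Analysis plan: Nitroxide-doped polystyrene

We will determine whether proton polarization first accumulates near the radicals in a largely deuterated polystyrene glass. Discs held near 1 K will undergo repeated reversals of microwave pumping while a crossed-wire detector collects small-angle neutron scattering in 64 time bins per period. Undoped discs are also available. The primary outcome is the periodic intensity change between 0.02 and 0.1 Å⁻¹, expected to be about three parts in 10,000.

We will subtract the time-dependent scattering of an undoped disc, measured with identical pumping, triggering, binning, geometry and beamstop, and similar statistics. On a shared scale, the outcome is [I − ⟨I⟩](doped) − [I − ⟨I⟩](undoped), where brackets denote period averages.

The first term alone would retain any detector modulation synchronized with the bins. This can rival our signal, varies in phase between rows, and runs along wires from leaked beam into low Q. It also resembles a transmission change, so we will not normalize by beam spots. Because evidence from other detectors is lacking, the undoped run will establish its size here.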